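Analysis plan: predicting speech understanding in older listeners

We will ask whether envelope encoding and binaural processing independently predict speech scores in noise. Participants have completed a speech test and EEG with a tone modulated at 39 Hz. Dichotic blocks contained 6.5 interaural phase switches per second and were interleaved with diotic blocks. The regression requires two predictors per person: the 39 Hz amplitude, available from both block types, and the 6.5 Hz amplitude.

The envelope predictor will come from diotic blocks only, with complex spectra averaged before taking magnitudes. Pooling blocks could mix binaural activity into both predictors, because the switching response's sixth harmonic lies at 39 Hz. It may inflate that amplitude despite the suppression that follows isolated switches.

Since this explanation lacks a direct test, we will compare dichotic peaks at 32.5 and 45.5 Hz with the 39 Hz difference between conditions. Exclusions will depend on nonharmonic noise and rejection rates. Any follow-up will use 78 Hz modulation, where harmonics should be negligible.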